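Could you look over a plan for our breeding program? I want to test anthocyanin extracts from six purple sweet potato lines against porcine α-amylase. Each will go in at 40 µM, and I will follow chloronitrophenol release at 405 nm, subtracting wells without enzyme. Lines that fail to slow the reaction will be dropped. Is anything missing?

Retest any extract giving unchanged or faster rates by single-injection isothermal titration calorimetry. Black carrot preparations can look inactive optically at your dose, despite blanks, yet inhibit calorimetrically at 100 µM. Sweet potato might do likewise.

Inject enzyme to about 5 nM into about 1 mM substrate at 37 °C, with and without a verified 100 µM anthocyanin, running cyanidin-3-glucoside identically. Lower initial power and a longer reaction show inhibition. Labs' findings vary, so also compare chloronitrophenol standard curves with and without each extract. Keep all six lines until then.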